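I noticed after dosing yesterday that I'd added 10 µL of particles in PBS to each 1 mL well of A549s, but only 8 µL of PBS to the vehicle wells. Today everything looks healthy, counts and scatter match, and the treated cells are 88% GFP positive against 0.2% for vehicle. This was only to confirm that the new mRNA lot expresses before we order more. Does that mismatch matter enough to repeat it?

No, there's no need to repeat it. The extra 2 µL of PBS is only 0.2% of the well volume, far too little to affect the cells or turn 0.2% GFP positive into 88%. With healthy cells and matching counts and scatter, you have clearly shown that the new lot expresses.

Note the actual volumes in your notebook, match them next time, and go ahead with the order. If you can, ask the supplier for the same lot number, since that is the material you've just tested.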